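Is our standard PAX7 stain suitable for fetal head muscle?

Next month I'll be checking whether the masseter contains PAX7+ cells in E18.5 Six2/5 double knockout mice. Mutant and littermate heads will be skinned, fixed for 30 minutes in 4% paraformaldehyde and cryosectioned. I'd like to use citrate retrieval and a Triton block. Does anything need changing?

Your protocol fits these animals. The Six genotype that needs extra care is the Six1/2/4/5 quadruple knockout, where bench anecdote has citrate missing PAX7+ cells that cold acetone brings out in briefly fixed E14.5 tissue. Yours are Six2/5 doubles, and citrate detects PAX7 in those, so an acetone comparison is unnecessary.

Give both genotypes 15 minutes in pH 6 citrate at 95°C, cool for 20 minutes, and block using 0.5% Triton plus 5% horse serum. Include your normal no-primary slide and go ahead as planned.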